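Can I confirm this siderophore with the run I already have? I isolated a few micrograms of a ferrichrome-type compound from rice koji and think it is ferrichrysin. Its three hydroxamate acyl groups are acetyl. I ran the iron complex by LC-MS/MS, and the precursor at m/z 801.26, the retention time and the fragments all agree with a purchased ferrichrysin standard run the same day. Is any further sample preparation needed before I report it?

You can report it from that run. Fragmenting the iron complex falls short when the candidates differ in cis or trans anhydromevalonyl groups, because those complexes give similar spectra. In that case you remove the iron and see whether the protonated ligand expels hydroxyornithine (trans) or mainly sheds acyl groups (cis).

Your acyl groups are acetyl, which has no carbon–carbon double bond and hence no such geometry to assign. Matching mass, retention and fragmentation against an authentic standard is the normal identification here. State the conditions and show both spectra.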